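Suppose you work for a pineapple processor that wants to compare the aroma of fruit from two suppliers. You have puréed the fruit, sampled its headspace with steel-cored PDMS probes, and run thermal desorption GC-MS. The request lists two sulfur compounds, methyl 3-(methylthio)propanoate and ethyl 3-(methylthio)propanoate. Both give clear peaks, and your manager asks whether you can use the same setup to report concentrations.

Both of your targets are thioethers, so neither has a free thiol group, and neither is a disulfide or trisulfide. That detail settles the choice.

When would you worry about these probes? You would worry if you needed methanethiol, which they can miss altogether, or the polysulfides that it can turn into. Oxidation on the steel is suspected, though unproven. For that job you would put a thin-film SPME device and a glass-jacketed stir bar in the same headspace. Findings vary among labs, so you would test it yourself by spiking the thiol alone.

Here, however, you are measuring stable sulfides that methanethiol oxidation does not produce. Keep your probes, which often repeat better anyway. Weigh 3 g of purée into a 20 mL vial, add internal standard, seal it, and extract at 40 °C for two hours. Since pineapple is a new matrix, check that time against others between one and three hours. Build your calibration in purée, run replicate fruit from each supplier, and report the concentrations as you normally would.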